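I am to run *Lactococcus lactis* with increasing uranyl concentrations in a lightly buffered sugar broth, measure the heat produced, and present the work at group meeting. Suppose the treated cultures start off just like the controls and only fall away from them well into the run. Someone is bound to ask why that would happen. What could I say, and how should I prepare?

I can be definite about the pattern. In one strain of this species, uranyl has little effect on early growth, while higher doses shrink the second heat-flow peak and bring it to a lower cumulative heat. A growth rate alone would make the treatment look almost inert.

The reason is unsettled. The cells might pass into a metabolic phase that is more sensitive, or the acid from fermentation might make more uranyl available. Either would produce the same curves, so my traces can't choose between them. The practical consequence is that I should work in the broth we actually care about.

Here is how I'll prepare.

1. I'll divide one small inoculum among vehicle controls and at least two doses covering our range, with three ampoules each. I'll also run cell-free uranyl blanks.

2. I'll keep recording until the signal has settled near baseline, so that every phase is captured.

3. After blank subtraction, I'll sum the heat released since inoculation and plot heat flow against it. That lines the cultures up by biomass formed. A second slide against time will show any lag.

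4. I'll compare initial slopes, then the heights and positions of later peaks. A late change counts if it exceeds replicate scatter and what the slope would predict.

5. If the group wants parameters, I'll fit each phase without its transitions or late tail, using P = r0·H·(H0 − H)/(H0 − H + Hf). P is heat flow, H is cumulative heat, r0 is maximal growth rate, H0 is extrapolated heat when nutrient runs out, and higher Hf means weaker apparent affinity. I'll show all three fitted values. Should maximal rate rise as affinity drops, I'll explain that they can offset each other early on, without claiming that the cells adapt.

At the meeting I'll offer both explanations as candidates and report the inhibition phase by phase for our broth.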